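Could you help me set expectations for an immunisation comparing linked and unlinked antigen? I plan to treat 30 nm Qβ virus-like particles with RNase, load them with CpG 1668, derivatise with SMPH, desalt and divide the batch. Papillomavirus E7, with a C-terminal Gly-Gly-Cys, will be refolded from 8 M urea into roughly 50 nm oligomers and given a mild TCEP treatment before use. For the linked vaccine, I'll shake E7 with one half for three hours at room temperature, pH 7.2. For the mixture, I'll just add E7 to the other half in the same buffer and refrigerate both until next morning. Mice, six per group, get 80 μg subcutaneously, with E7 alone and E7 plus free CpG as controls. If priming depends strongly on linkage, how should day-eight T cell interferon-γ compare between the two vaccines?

Expect similar interferon-γ responses from the two vaccines, even if linkage matters greatly, because your mixture will also become linked.

Both halves carry SMPH maleimides. Desalting removes free crosslinker but leaves those groups reactive, and TCEP-treated E7 supplies free cysteine thiols. At pH 7.2, they couple readily without shaking, and a night in the refrigerator gives ample time despite the cold. You could therefore wrongly conclude that linkage is unnecessary.

Make the mixture with underivatised, CpG-loaded Qβ, or quench that half with excess cysteine and desalt before adding E7. Check by reducing SDS-PAGE that Qβ–E7 conjugate bands appear only in the linked vaccine. That vaccine should then give the stronger response.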